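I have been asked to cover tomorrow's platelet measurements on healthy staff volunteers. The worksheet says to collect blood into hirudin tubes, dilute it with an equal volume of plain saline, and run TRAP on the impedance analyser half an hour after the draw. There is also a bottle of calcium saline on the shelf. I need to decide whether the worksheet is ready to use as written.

These are hirudin tubes, so the blood keeps its own calcium. The awkward diluent choice belongs to citrate, where added calcium helps after a rest but leaves TRAP responses about 30% depressed at five minutes, apparently below those with plain saline. I have neither citrate nor an immediate test, so that problem does not arise. Hirudin with saline generally gives the strongest responses anyway. I will follow the worksheet, mixing 300 µL of blood with 300 µL of warm 154 mM NaCl and incubating for three minutes at 37 °C before adding TRAP.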